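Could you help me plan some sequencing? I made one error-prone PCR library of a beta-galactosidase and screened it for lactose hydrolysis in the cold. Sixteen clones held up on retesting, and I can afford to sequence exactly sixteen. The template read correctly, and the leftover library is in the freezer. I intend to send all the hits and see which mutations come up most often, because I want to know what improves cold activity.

Mutations can be widespread in a library before screening, because amplification or cloning can enrich a template variant that Sanger sequencing missed. Even a change shared by every otherwise different hit may therefore be neutral.

Send twelve hits and four random colonies from your frozen library, plated with only the plasmid's antibiotic. Regard changes present in both sets as probable background, and prioritize the others. Four controls reveal dominant variants but cannot prove rarity. Finally, rebuild the candidates and any shared change separately in a verified parent, and assay them beside it in the cold.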